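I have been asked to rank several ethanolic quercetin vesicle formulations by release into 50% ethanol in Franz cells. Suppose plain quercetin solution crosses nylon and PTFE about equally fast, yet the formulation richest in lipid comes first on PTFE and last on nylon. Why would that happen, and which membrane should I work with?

Nylon does slow lipid-rich quercetin vesicles about threefold relative to PTFE, and it retains more drug and lengthens lags. Perhaps vesicles associate with nylon, or perhaps drug binding most delays the formulation with the least free drug. Neither idea has been tested. Either way, I cannot approve a membrane because solution runs fast and vesicles run slowly, since the membrane can stretch that difference. For its lower retention and shorter lags, I will use hydrophobic 0.2 µm PTFE, soaked for one hour in 50:50 ethanol and water by volume.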